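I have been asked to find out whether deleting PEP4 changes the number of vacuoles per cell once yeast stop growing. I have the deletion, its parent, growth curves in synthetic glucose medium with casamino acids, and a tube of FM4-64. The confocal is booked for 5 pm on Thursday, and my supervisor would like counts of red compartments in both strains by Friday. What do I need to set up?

These cells will be entering stationary phase, and that decides my timetable. The dye has to pass from the surface through endosomes, and at this age it needs about 3 hours to label wild-type vacuoles, against half an hour in log phase. The deletion will lag further, often with surface stain and dots remaining at 3 hours. If I stained both alike, I could count endosomes as extra vacuoles. I need a pilot before Thursday.

First, I will fix the culture age. Diluting to OD600 0.2 at 9 am on Wednesday gives 32 hours at 30 °C by my booking. I will confirm on the curves that this is early stationary phase, and use the same age in the pilot.

Next, I will save cell-free medium from each culture for the pulse, washes and chase, as a precaution, since fresh medium can inhibit internalization of vacuolar membrane proteins. Cells get 2 µM dye for 5 minutes, then I wash them and return them to 30 °C.

The pilot will cover chases of 3, 4 and 5 hours. For each, I will tally cells with clear rims and cells with surface or dotted signal, checking rims in transmitted light. Each strain gets the shortest chase that reliably shows its vacuole. These timings rest on limited, qualitative evidence, so I cannot assume that even 5 hours will work.

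If the mutant needs 5 hours, I will pulse it just before noon and the parent just before 2 pm. Membrane turnover continues during the chase, so they must reach the microscope equally old. A second parent sample will get the longer chase as a control.

If the mutant never labels cleanly, I will report the incompletely labelled fraction and count by transmitted light or another marker. Any protein marker needs validating, because many vacuolar membrane proteins move into the lumen at this age.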